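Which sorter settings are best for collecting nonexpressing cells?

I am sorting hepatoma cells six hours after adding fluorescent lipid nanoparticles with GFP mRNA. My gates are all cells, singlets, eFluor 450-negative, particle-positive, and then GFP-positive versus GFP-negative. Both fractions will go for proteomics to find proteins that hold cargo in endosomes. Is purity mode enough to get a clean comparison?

Purity mode cannot fix a gate that admits dying cells. Lipid nanoparticles can leave cells damaged, particle-bright and barely expressing, and eFluor 450 may miss around half, so your proteomics could mostly reflect injury. That estimate comes from HeLa, so check your line.

Before sorting, plot your GFP-negative fraction on forward versus side scatter and look for a low-forward-scatter cluster. Stain an unfixed, treated aliquot with propidium iodide and Annexin V in calcium-containing buffer. If the cluster stains, report it separately as damaged, and collect both fractions from stain-negative cells in the main cluster.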